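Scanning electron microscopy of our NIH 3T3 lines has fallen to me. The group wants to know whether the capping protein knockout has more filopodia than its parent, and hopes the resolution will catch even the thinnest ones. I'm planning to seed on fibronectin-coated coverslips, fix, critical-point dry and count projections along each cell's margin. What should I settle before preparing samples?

The substrate matters most, since no microscope can resolve filopodia that never formed. Fibronectin suppresses them in these knockouts, which develop heavy stress fibers and extra focal adhesions instead. On poly-L-lysine or plain glass, the same cells grow them in abundance.

So I'll prepare both lines on poly-L-lysine too, in the same serum for the same time. I'll exchange solutions gently, as the knockouts detach easily, and film a parallel dish to rule out retraction fibers. Then I'll compare genotypes within each coating before calling anything negative.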